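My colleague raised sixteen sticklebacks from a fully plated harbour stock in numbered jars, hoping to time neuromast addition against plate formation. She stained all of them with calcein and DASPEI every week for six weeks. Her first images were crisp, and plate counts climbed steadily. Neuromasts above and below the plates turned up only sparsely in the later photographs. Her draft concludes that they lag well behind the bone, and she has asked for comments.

Double staining everyone weekly is the obvious design, but repeated DASPEI reportedly misses neuromasts, which could create this lag. Crisp first images cannot exclude that. Her plate histories remain useful, because calcein bears weekly use, and future tracked fish should receive it alone. For neuromasts, she should take fresh siblings at each stage, apply calcein, add a single DASPEI stain a day or two later, and order the images by plate count. Support for the warning is mixed across labs, so she should also compare those siblings with her restained fish at equal plate counts.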